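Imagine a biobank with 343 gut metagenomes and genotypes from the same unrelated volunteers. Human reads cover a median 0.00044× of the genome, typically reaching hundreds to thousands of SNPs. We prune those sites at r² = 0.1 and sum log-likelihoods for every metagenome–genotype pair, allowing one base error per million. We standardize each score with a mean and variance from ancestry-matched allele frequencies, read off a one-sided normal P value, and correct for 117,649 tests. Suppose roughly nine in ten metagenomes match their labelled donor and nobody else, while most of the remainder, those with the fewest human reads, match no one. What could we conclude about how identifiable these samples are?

Let's follow the DNA. Donor cells are shed into stool, and extraction and sequencing leave us roughly 1.4 million human bases, scattered thinly. Most miss SNPs, and pruning discards more, so we usually see one allele at each surviving site. Those losses cost us power, but they don't favour the labelled donor.

Next, some bases get misread or mismapped, probably far more often than one per million. At a rough rate of one per thousand, we get about one bad call per thousand sites. That overpenalizes the occasional mismatch, but a stranger will typically have dozens.

Finally, we turn scores into P values, with a threshold near 4 × 10⁻⁷, or about 4.9 standard deviations. Sparse sites and rare alleles could make the tail non-normal and create false matches. But those would fall across the 117,306 wrong pairings, and we see essentially none there. A faulty tail cannot selectively pick the labelled donor about 310 times.

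So we can conclude that about 90% of these metagenomes are re-identifiable from their residual human reads, given a genotype panel containing the donor. The remainder most likely have too few informative reads for this test, so we shouldn't call them anonymous, as deeper sequencing could identify them too.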